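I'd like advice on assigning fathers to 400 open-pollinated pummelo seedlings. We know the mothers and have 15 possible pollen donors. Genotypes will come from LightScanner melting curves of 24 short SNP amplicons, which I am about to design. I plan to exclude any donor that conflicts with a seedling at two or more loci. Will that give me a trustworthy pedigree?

Your exclusions depend on sound heterozygote calls, so secure those first. A pummelo heterozygote that is also heterozygous under a primer, even at the 5' end, can give a misleading curve, and miscalls could exclude the true father.

Align sequences from the mothers and donors, and avoid variants across the entire length of both primers. Pilot the assays on the parents and some seedlings. Hold back unusual heterozygotes and retest them alongside a normal heterozygote and both homozygotes. Replace every marker with a recurring second heterozygote shape before you count any conflicts.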